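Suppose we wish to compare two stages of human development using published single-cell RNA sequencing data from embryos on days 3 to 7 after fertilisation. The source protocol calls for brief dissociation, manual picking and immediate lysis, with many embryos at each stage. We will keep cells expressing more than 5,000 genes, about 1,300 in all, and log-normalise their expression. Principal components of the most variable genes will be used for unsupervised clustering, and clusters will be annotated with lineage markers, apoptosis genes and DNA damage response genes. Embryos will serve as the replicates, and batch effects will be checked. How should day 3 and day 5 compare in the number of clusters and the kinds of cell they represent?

I start with what the embryos contain. On day 3 there are about eight blastomeres activating their own genome, with no established lineages. By day 5 a blastocyst is forming, with trophectoderm outside and an inner cell mass beginning to separate into epiblast and primitive endoderm.

Could handling manufacture extra diversity? Dissociation does more than loosen cells: enzymes, calcium removal and pipetting can injure them and induce stress genes, and a blastocyst with tight junctions needs more persuasion than a cleavage embryo. To create a whole cluster, though, that would have to rewrite much of the transcriptome. Brief dissociation followed by manual picking and immediate lysis leaves little time for this. I might see some immediate-early transcripts, but hardly a new lineage or a developed damage programme with loss of lineage identity.

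The 5,000-gene filter is also selective, since it removes broken cells along with some that were really dying. That would lead me to undercount unhealthy cells, but these large, RNA-rich cells should usually pass, so it is unlikely to erase a major lineage. It also makes poor library quality a weak explanation for any apoptotic group that remains.

I therefore expect more clusters on day 5. Day 3 should give one main group of uncommitted blastomeres, perhaps split by progress through genome activation, with residual maternal transcripts and genes such as LEUTX and ZSCAN4. Day 5 should give roughly three to five, depending on resolution: trophectoderm marked by GATA2 and GATA3, inner cell mass with emerging NANOG-positive epiblast and PDGFRA-positive primitive endoderm, and some cells still in transition. There may also be a group with weak lineage markers and raised apoptosis and DNA damage response genes. If it recurs across embryos and batches, I would read it as cells being eliminated from the cultured embryo, since cell death is a normal feature of blastocysts.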